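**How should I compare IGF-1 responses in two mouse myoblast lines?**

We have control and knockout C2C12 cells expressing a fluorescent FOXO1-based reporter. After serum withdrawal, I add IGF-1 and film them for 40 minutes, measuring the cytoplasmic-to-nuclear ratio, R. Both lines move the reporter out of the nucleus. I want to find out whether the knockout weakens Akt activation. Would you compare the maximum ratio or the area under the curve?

Record for several hours with Akt inhibitor controls, and compare the lines only over the period when those inhibitors abolish the response. In starved MCF10A cells given EGF plus insulin, this kind of reporter becomes Akt-specific only after roughly an hour, probably because other kinases also promote early export. If myoblasts behave similarly, both of your proposed measures would mix Akt with something else. That timing rests on one reporter, cell line and stimulus, so you need to establish your own.

For each line, image an unstimulated group and three IGF-1 groups, pretreated with vehicle, MK2206 or ipatasertib at the lowest fully effective dose. Using median changes from baseline, plot f(t) = ΔR_drug(t)/ΔR_vehicle(t). A short rise followed by suppression is compatible with a working drug.

Choose a shared window in which f remains near zero for both drugs in both lines. Score each cell as its median R in that window minus its median over the 30-60 minutes before IGF-1.

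If the first 40 minutes are what interest you, blot for phosphorylated Akt or PRAS40.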